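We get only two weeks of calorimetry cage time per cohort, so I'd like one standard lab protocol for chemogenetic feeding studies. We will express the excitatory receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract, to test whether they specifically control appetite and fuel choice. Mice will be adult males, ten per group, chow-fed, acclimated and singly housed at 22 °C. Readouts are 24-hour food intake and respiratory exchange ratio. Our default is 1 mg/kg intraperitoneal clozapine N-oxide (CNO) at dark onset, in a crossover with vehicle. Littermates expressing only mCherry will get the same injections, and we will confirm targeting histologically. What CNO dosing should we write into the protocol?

CNO can convert to clozapine and alter behavior, but your mCherry littermates cover that, while the crossover covers injection stress. A single dose may wear off and allow rebound feeding within 24 hours, but the calorimetry time course should reveal this.

The harder issue is what else changes when only the hM3Dq mice have this region strongly driven. The medial solitary nucleus also handles nausea and cardiovascular, respiratory and thermal regulation. With a well-expressed receptor, 1 mg/kg could push these neurons far beyond their response to a meal. A mouse that becomes sick, cold or inactive will eat less, and its respiratory exchange ratio will fall. That would look like your hypothesis confirmed, even with perfect targeting and unaffected mCherry controls. It may not happen, but nothing in the design excludes it, and the dose at which it begins will depend on expression. Fortunately, you can find that out without using calorimetry time.

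Even at a well-tolerated dose, eating less itself shifts metabolism toward fat oxidation. A claim about fuel choice therefore needs a comparison at equal intake, which should fit within your two weeks as one extra session.

I would write a titration rule into the protocol in place of a fixed dose. Before the calorimetry slot, give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneally at dark onset in home cages, in counterbalanced order about three days apart, recording intake, activity, posture and body temperature. If feeding falls only alongside signs of illness, do not interpret it as specific appetite control. Otherwise, run the crossover in both groups at the lowest dose that reduces intake without those signs, and finish with a vehicle session pair-fed to the amount and timing of each mouse's intake after CNO.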